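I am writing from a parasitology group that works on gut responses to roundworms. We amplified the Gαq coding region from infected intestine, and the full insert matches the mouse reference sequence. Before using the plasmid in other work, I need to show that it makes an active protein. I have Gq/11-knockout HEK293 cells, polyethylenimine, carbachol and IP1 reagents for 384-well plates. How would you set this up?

The usual approach is to transfect Gαq alone and stimulate the endogenous M3 receptor, and its flaw is that a working nematode Gαq can look dead. Such a protein may need both the chaperone RIC-8A and extra M3, with neither sufficient separately. Not every laboratory finds the same, so that requirement needs testing for any worm clone. Your insert, however, encodes mouse Gαq, which needs neither addition. The simple design is right for you.

Transfect 2.8 million cells in a 10 cm dish with 3 µg of your plasmid, 5 µg empty vector and 24 µg polyethylenimine. Prepare a second dish with 8 µg empty vector. After 48 hours, dispense 50,000 cells per well and stimulate them in LiCl buffer for 40 minutes at 37 °C, using carbachol doses from zero to 100 µM. Subtract the unstimulated IP1 concentration from each stimulated value. Call the clone active if the response grows with dose and exceeds vector in three independent transfections. If it stays flat, examine transfection efficiency, expression and localization.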